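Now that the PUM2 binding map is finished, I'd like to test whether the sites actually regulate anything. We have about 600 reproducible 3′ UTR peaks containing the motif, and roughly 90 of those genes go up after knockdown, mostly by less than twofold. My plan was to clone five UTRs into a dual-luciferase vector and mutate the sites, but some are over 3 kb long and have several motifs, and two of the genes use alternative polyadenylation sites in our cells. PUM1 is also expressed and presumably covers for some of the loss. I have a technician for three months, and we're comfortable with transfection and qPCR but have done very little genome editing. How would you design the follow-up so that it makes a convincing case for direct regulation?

I'd keep the reporters and skip editing. The convincing result is that mutating the sites abolishes the response to PUM depletion.

1. In month one, establish PUM1/PUM2 double knockdown (about 10 nM each, 48 to 72 hours), confirmed by western. Choose five responders with strong peaks and short UTRs, avoiding the alternatively polyadenylated pair.
2. In month two, compare wild-type and all-sites-mutant reporters, with and without knockdown, in at least three independent transfections. Synthesise the mutants, altering each motif's core, and use little plasmid to avoid saturating repression. For long UTRs, use 300 to 500 base fragments.
3. In month three, measure endogenous half-lives by 4-thiouridine labelling and qPCR, and rescue with siRNA-resistant PUM2 versus an RNA-binding mutant.

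Also check whether all 600 sites' genes shift upwards against expression-matched unbound genes, since small effects are normal for Pumilio.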